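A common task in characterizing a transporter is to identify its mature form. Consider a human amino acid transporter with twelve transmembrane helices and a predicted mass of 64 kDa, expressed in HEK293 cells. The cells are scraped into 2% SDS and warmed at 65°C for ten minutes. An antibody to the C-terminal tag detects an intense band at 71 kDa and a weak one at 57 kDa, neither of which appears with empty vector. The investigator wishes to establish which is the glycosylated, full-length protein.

Neither band can be assigned until this lysate has been compared with a gently prepared sample. Hydrophobic helices bind SDS atypically, so the glycosylated monomer may well be the 57 kDa band. Direct SDS extraction and heating, even at 65°C, can convert most of a multipass protein into a discrete aggregate only about 25% above the monomer, where it resembles a glycoform. The vector control would lack both species.

Because aggregation is irreversible, begin with fresh cells.

1. Freeze-thaw them with protease inhibitors and collect the membranes at 100,000 g for 30 minutes at 4°C.
2. Solubilize overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Repeat the spin and retain the supernatant.
3. Mix with reducing SDS sample buffer and leave overnight at room temperature. Do not heat.
4. Load beside a heated SDS lysate of the same cells. This is the decisive step. A band that gains at the expense of a lower one under harsh treatment is probably an aggregate. Use these lanes to set the size cutoff for this transporter.
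5. Hold portions of the mild extract at 37°C for 0 to 2.5 hours. Aggregates should accumulate with time.
6. Only now digest with Endo H and PNGase F, using mild extract denatured at 37°C. Include a mock digest, since the incubation can itself cause aggregation. Aggregates also carry glycans, so a shift does not prove that a band is monomeric.
7. Verify the candidate with antibodies to both termini or by mass spectrometry, and compare with endogenous protein where possible. Small bands seen mainly from one end may be cleavage products.

This procedure identifies aggregates by their response to handling and does not establish their composition. An upper band unchanged by gentle preparation may be a true modified form. Until the comparison is complete, report assignments as putative and give the extraction conditions.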